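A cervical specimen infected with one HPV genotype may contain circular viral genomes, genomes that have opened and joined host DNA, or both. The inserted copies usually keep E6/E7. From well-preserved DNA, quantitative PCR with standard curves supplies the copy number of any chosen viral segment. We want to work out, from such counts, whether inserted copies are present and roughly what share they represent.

Suppose there are C circles and I identical integrants, so E6/E7 counts C + I. An amplicon interrupted in the integrants counts only C, giving the ratio C/(C + I). Every uninterrupted amplicon gives 1, however large I becomes. A short E2 target therefore reveals nothing about breaks elsewhere.

Because breaks occur throughout E1–L1, including the late genes, amplicons must cover that whole span. Use five of 1–2 kb and a length-matched reference. Only interrupted tiles are informative, so take R = min(tile copies ÷ E6/E7 copies). When R falls below the intact-control range, 1 − R approximates the integrated share.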